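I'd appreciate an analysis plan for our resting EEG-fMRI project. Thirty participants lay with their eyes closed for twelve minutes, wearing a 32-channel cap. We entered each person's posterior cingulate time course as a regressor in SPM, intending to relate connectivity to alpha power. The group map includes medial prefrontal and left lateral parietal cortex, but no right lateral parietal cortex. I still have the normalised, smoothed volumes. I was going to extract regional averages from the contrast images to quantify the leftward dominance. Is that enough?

First establish that right parietal cortex was analysed. EEG equipment, probably through its cables, can darken part of an image. SPM by default retains only voxels above 80% of the global mean in every volume, and the group model uses only those retained in everybody. One participant can erase a region, and averaging existing contrast images cannot retrieve it. The first two steps matter most.

1. Lay the group mask and all thirty first-level masks over the anatomy. Calculate the included fraction of both parietal regions.
2. Examine every mean functional image for dark areas matching the mask gaps and cable path. If coverage and intensity are intact, skip to step 8.
3. If excluded cortex still carries signal, compute each participant's mean, M, from the normalised, smoothed volumes. Average these means to get G.
4. Form each participant's voxelwise map C = G / M, leaving voxels with near-zero M unscaled. Multiply every one of their smoothed volumes by C.
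5. Re-estimate the first-level and group models, and inspect the new masks.
6. If gaps remain, reduce the intensity threshold, provide an explicit brain mask, refit and confirm coverage. Rescaling only brings people to the group average, so it leaves any drop they all share.
7. Regress right parietal connectivity on regional attenuation, 1 − M / G, using the original means. An association suggests that the artefact still affects your estimates. This check matters because support for the correction is limited, and it has not been shown to beat changing the mask. A null result is only modest reassurance.
8. Compare temporal signal-to-noise ratio, the temporal mean divided by the standard deviation, between hemispheres. Rescaling amplifies noise as much as signal and cannot improve it.
9. Test the within-person difference between homologous regions with matched coverage.

If the right side has no usable signal, describe it as not assessable and make no claim of dominance.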